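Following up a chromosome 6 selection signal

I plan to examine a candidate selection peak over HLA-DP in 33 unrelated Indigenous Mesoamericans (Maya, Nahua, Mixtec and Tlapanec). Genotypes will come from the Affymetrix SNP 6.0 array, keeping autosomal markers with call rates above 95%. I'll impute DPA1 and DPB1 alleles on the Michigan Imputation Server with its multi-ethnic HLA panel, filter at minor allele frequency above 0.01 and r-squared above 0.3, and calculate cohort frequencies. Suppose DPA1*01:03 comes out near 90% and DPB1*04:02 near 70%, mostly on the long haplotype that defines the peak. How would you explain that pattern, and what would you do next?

The best explanation is that the peak marks a common, extended DPA1*01:03–DPB1*04:02 haplotype, which is a good candidate for recent positive selection in these populations' ancestors. I would next test how exceptional that haplotype is given their demographic history.

The two genes are adjacent and encode the chains of one antigen-presenting molecule, so their alleles are usually inherited together. Your frequencies correspond to about 59 and 46 of 66 chromosomes. DPB1*04:02 is the more informative allele, because DPA1*01:03 is common in much of the world and pairs with several beta chains. A haplotype that is both frequent and long suggests a rise too rapid for recombination to break it up. Pathogen pressure is a plausible cause, although founder effects and drift can also produce the pattern, and the target could be a linked regulatory variant.

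One might wonder whether the panel has assigned familiar names to Indigenous alleles it lacks. To change the answer, an unrepresented allele would have to account for a large share of those 46 chromosomes. That is unlikely, because both named alleles are well represented in reference panels, and DPB1*04:02 is known from direct typing to be very common in Indigenous Mesoamericans. A few miscalled rare alleles would not displace it, and the long haplotype itself comes from the array genotypes. I would accept the assignments.

For follow-up, compare haplotype decay around DPB1*04:02 with that around other DP alleles and frequency-matched variants, and against neutral simulations that include the American founding bottleneck. Check that the haplotype is shared across the four groups and lies on Indigenous ancestry tracts. Then examine its peptide-binding preferences and linked expression variants, and use ancient genomes, where available, to ask whether it rose before or after European contact.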